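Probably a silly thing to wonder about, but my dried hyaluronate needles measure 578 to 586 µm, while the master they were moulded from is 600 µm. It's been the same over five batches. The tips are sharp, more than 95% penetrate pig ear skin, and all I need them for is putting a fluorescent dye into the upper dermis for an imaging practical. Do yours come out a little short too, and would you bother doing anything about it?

I wouldn't change anything, as coming out a little short is normal for cast hyaluronate needles. Yours are 14 to 22 µm below the master, or about 2 to 4%, which is modest. Hyaluronate contracts as it dries, and if your mould is PDMS, that also shrinks slightly, particularly when cured hot. An 8 µm spread over five batches shows that your process is well controlled.

The shortening worth fixing comes from incomplete mould filling, which gives blunt or missing tips and uneven heights. Your sharp tips and better than 95% penetration show that isn't happening. Needles usually insert only part of their length because the skin flexes, but pig ear epidermis is only roughly 50 to 100 µm thick, so even half of your needle length reaches the upper dermis comfortably. How firmly each student presses will matter much more than the missing 20 µm.

For the practical, keep the same recipe and store the arrays sealed with desiccant and away from light, since humidity softens hyaluronate and many dyes fade. Let the skin reach room temperature, blot it dry and pin it flat on a firm support. Use the application method that has been working for you, or standardise on a firm 30 second press followed by about five to ten minutes in place. Wipe off surface dye and image promptly, because small dyes soon diffuse and blur the individual deposits.

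In the handout, just describe them as approximately 580 µm needles cast from a 600 µm master.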